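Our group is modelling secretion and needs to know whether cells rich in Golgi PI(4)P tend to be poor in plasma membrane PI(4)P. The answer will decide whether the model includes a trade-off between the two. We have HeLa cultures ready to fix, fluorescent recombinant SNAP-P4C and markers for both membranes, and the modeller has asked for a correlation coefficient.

The customary split, digitonin for Golgi and saponin for plasma membrane, makes this correlation unobtainable. For intensities G and P, covariance equals mean(GP) − mean(G)mean(P), and each product GP requires both readings from one cell.

That split is an antibody requirement, which SNAP-P4C does not share. Fix with warm 4% paraformaldehyde plus 0.2% glutaraldehyde, quench, and apply 500 nM probe in 0.5% saponin and 5% BSA on ice for 45–60 minutes. Wash cold and post-fix. Both pools appear together with endosomes, so correlate the paired, background-subtracted intensities, remembering that shared staining variation can mask a trade-off.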